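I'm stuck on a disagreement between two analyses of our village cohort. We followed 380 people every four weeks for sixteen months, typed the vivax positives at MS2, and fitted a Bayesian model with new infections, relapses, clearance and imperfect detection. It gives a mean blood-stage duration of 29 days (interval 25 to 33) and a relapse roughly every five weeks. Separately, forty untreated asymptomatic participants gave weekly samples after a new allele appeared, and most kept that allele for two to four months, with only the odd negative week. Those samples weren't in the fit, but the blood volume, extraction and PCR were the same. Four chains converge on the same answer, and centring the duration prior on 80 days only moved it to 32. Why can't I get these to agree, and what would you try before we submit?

Most likely the model is splitting long infections into short ones joined by relapses, which underestimates both duration and time to relapse. Four-weekly samples at one marker barely distinguish persistence from same-allele relapse, and 29 days is suspiciously close to your visit spacing. Convergence, a narrow interval and insensitivity to the prior don't exclude this bias.

Test recovery first. Simulate your design with true durations of 30, 60, 90 and 120 days, varying detection and relapse rates, and refit with unchanged priors. Any duration that comes back near 29 remains plausible.

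Then check detection, comparing the fitted sensitivity with the fraction of positive weeks within the weekly runs. If the fitted value is higher, missed clones are being called clearances, so let detection depend on density and coinfection. Next, inspect alleles seen only once, because MS2 stutter or truly brief infections can drag down a single exponential duration. Try stricter calls and a mixture of short and long durations. Finally, untreated asymptomatic carriers are selected for longer infections, so refit to comparable people, censoring at treatment.

Also simulate weekly sampling from your posterior, selecting people as you did the forty. If you get months of nearly unbroken carriage, overlapping relapses or selection could explain the difference, though that doesn't validate 29 days. If you get short runs and long gaps, the model is wrong.

Before submitting, fit both datasets jointly and repeat the recovery test. Typing the weekly samples at more loci may also help. Unless you recover long durations, report your estimate as a probable lower bound on mean detectable duration, alongside the observed allele carriage. Say that clearance and relapse aren't separately identifiable and that relapse frequency is probably overstated.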